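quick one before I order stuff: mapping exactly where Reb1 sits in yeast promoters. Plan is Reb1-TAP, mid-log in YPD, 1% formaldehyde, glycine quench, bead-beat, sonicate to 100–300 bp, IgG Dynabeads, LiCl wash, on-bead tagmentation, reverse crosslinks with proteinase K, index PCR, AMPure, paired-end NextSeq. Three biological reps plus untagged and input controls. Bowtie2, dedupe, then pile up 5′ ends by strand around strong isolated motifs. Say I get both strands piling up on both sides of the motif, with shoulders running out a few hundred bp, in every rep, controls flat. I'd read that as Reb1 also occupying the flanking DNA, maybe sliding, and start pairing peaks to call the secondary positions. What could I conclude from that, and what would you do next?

The first thing I ask is what creates a 5′ end in this library. With on-bead tagmentation, it marks where Tn5 inserted into accessible DNA in the recovered chromatin. Nothing trims that DNA back to the crosslink. In ChIP-exo, an exonuclease stops near the crosslinked protein, which is why opposite-strand peaks can be paired to locate it. Your protocol has no equivalent step.

So what would one stationary Reb1 molecule produce? It would pull down its motif along with flanking DNA, and Tn5 would insert on either side. Each insertion can yield reads pointing in either direction, and Tn5 holds cut DNA together until it is stripped off, so fragments lying entirely on one side can survive. Both strands could therefore pile up on both sides. Fragments of 100–300 bp, plus a tail of longer ones, would give shoulders of roughly the width you describe. Tn5 sequence preference and the positioned nucleosomes beside Reb1 sites could then break those shoulders into convincing, reproducible peaks.

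Do the controls exclude this? Flat untagged and input tracks argue against nonspecific recovery and general accessibility bias, but neither contains DNA enriched by its attachment to Reb1. Replicates would reproduce the same geometry. Deduplication makes PCR artifacts an unlikely explanation, and choosing isolated motifs largely removes neighboring sites, but neither distinguishes bound DNA from DNA carried along with it.

I would conclude only that Reb1 is enriched around these motifs. I am very confident that this pattern cannot establish flanking occupancy or sliding, and that pairing peaks risks inventing secondary sites. My one change, before ordering, would be to switch to ChIP-exo, with lambda exonuclease digestion on the beads and the same tagged and untagged strains. A fixed site should then give sharp forward-strand stops upstream and reverse-strand stops downstream. Any remaining distant pairs would be candidate contacts, possibly through neighboring proteins, since a fixed population snapshot cannot itself demonstrate movement.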